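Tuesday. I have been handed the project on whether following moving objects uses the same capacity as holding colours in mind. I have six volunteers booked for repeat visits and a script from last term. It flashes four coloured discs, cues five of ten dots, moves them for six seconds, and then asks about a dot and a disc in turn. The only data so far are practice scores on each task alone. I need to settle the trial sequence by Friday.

I should rewrite the trial so that both tasks begin together, end together and yield just one answer. As it stands, the colours must outlast the entire tracking episode, which volunteers may favour. Memory could pay for everything while tracking looks untouched. Dropping the first response would not cure that, and neither would matching difficulty.

So I will show colours and target rings for 1.2 seconds, then remove the rings and whiten the discs during motion. When the dots stop, the ringed test dot and the test colours will appear simultaneously. Only afterwards will the computer randomly pick its question, so nobody can safely abandon either set.

My baselines need identical displays, with instructions to ignore one set. I will tune speed and disc number to 70% per person, expecting about 75% after practice. Each cost is logit(single accuracy) minus logit(dual accuracy).

The support for this design comes from small samples, so I will inspect everyone separately. I also cannot claim shared storage specifically, because the tasks might compete during encoding.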